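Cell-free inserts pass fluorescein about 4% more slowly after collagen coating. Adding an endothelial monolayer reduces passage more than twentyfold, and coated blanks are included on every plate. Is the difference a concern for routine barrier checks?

That difference is not a concern. A collagen layer adds a little diffusion resistance, and 4% may even lie within normal variation between inserts. With cells reducing passage more than twentyfold, the coated insert contributes less than 5% of the total resistance to fluorescein, and the collagen itself only about 0.2% at most.

Your coated blanks are already the right control. For routine checks, simply express monolayer passage as a percentage of the blank on the same plate and follow that value over time.

If you want a permeability coefficient for the cells alone:

1. Calculate apparent permeability for both blanks and monolayers by dividing the amount crossing per second by the membrane area and starting donor concentration.
2. Use the early, linear part of each curve, ideally before about 10% of the tracer has crossed. Blanks reach this point much sooner, so sample them earlier.
3. Subtract the resistances using 1/P(cells) = 1/P(total) − 1/P(coated blank). With your barrier, this changes the result by about 5% or less.

Keep the coating procedure, volumes, temperature and mixing the same for blanks and cell inserts, with fluid levels matched across the membrane. It is also useful to log the raw blank values, since a shift after changing insert or collagen lots could otherwise look like a change in the cells.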